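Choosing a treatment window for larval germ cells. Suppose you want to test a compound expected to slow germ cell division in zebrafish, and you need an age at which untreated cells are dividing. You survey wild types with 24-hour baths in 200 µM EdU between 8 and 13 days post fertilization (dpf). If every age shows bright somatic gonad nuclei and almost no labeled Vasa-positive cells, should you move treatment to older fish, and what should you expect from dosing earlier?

The only cells vouching for this survey are somatic. They show that EdU entered and detection worked, but under these conditions multiplying germ cells can stay unlabeled. You could be discarding a good window, and an EdU readout could also hide the compound's effect. The germ cells may incorporate EdU poorly, or the exposure may stall their replication, so do not count on a higher dose.

1. Check your own setup, because results differ between labs. Expose about ten wild types from 10 to 11 dpf, alongside vehicle-only siblings, and stain for EdU, Vasa and phospho-histone H3 (pHH3).

2. Count germ cells in untreated siblings at 8, 10, 12 and 14 dpf, working through whole gonads in optical sections 5 µm apart. This step matters most. Rising counts without germ cell labeling mean that the survey missed proliferation.

3. Fix unexposed larvae at the candidate ages in 4% paraformaldehyde overnight at 4°C. Stain for Vasa, and detect pHH3 with an HRP-conjugated secondary and tyramide. Include a no-primary control.

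4. Score the percentage of Vasa-positive cells with pHH3 throughout the nucleus. It can reach roughly half at 10 dpf and be far lower two days earlier, although your protocol may give other values. Use it as a relative index, since it measures neither S phase nor division rate.

5. Match treated and control larvae closely for age. If the compound slows division during a period of growth, expect germ cell numbers to rise less than in controls.

If germ cells label reliably on the repeat, keep EdU, reducing the exposure if it lowers their pHH3 signal or numbers. If counts are flat and pHH3 is scarce, the negative may be real, so repeat at a stage with clear growth. If only the soma labels while numbers climb, treat during that climb and read the outcome with pHH3 and counts.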